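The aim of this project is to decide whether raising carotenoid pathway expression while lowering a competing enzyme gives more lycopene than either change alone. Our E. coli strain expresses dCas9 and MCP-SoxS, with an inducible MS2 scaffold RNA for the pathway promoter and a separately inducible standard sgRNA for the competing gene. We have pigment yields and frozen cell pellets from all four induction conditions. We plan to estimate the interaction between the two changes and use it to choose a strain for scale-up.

The two guides have different scaffolds but depend on the same dCas9. A plain sgRNA appears to win that competition, so inducing the knockdown may also remove most pathway activation. Fitting the yields directly could make a useful combination look metabolically antagonistic.

We will therefore establish independent control before estimating the interaction.

1. We will measure both target transcripts in the pellets and repeat the four conditions with a targetless sgRNA. Lower pathway transcription on inducing that guide would suggest competition. This check matters because laboratories differ in what they see, and the affinity difference is unmeasured.
2. We will rebuild the repressing guide on the activator's MS2 scaffold, targeting downstream of the competing gene's promoter. Recruited SoxS should not prevent repression there, which we will confirm.
3. We will supply enough MCP-SoxS for both guides, keep guide expression moderate and repeat the targetless control.

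Using new yields from the rebuilt strain, we will calculate the interaction as log(both) − log(activation only) − log(repression only) + log(neither). We will recommend the combination only if it outyields each single change.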